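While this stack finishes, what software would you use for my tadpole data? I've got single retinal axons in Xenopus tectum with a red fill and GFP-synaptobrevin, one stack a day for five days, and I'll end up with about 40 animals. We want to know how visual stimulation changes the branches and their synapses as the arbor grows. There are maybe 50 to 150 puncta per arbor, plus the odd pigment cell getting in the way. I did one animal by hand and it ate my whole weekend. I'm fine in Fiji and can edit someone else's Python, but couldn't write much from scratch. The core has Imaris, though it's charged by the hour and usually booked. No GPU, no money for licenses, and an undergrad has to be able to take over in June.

I'd use Fiji, with SNT for the arbors and TrackMate's spot detector for the puncta. Both are free, need no GPU and are easy to teach.

1. Trace day one semi-automatically in SNT using the red fill. For later days, keep the previous tracing alongside and give surviving branches the same names.
2. Detect GFP puncta in 3D with the LoG detector, starting near 1 µm diameter. Correct mistakes by eye, which is manageable at your counts.
3. Exclude pigment cells, which often appear in both channels. Omit any obscured stretch from all five days so it doesn't register as loss.
4. Export traces and spots, then assign each punctum to the nearest branch within about 1 µm. Ask the core for help with this short Python script.
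5. Compare puncta counts per branch between days. Young puncta may move, split or merge, inflating individual gains and losses, so if you want those, first image a few of your arbors every 30 seconds for up to 30 minutes. If puncta stay put, match them between days by position relative to branch points, checking manually, since growth defeats automatic tracking.

Tune the settings on your hand-scored animal, check them on a second, then freeze them and score blind to stimulation. Report branch additions, losses, length and puncta density per animal.

I'd only pay for Imaris if a trial shows it traces much faster. Before June, record your screen while doing one animal and have the undergrad reproduce your numbers.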